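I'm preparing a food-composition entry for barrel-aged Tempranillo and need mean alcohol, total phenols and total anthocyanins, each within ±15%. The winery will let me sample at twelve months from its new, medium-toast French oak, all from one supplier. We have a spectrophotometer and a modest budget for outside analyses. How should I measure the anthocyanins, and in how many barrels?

Your target will be sitting in a large background of similar material. If you measure everything and then take away the background, a slight change in either figure can be a big fraction of the answer.

In year-old wine the background is polymeric pigment, and the familiar sulfite-bleaching assay removes it arithmetically, as resistant color subtracted from total pigment color. This probably accounts for its between-barrel coefficient of variation (CV) of roughly 30–50%, against 3% for total phenols. A sample sized for phenols could put a badly high or low anthocyanin value in your entry.

So choose the assay before the barrel count. Split samples from several comparable barrels between sulfite bleaching and either the pH-differential assay or HPLC. The latter two can give 3–10% in other wines, but that rests on few barrels and nobody knows why they differ. Then solve n = (t × CV/15)², using n − 1 degrees of freedom. For 95% confidence, sample about five barrels if your CV is 10%, or 26 if it is 37%.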